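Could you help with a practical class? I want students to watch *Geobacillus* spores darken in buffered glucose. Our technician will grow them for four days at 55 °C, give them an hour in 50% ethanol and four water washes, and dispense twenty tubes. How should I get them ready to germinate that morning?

Be careful about adding the customary heat step. Routine heating can silence a sensitive function without visibly changing the material. Mosquitoes, for instance, still drink blood made with heated plasma, but their *Wolbachia* bacteria can lose the usual rise in transcripts.

Your spores could likewise look fine yet ignore glucose, and the class would conclude that sugar isn't a germinant. The specific trouble in *Geobacillus* is ethanol followed by 30 minutes at 100 °C. Either alone activates the spores, but that sequence leaves germination at 5% or less.

Your technician's ethanol will have done the job, so don't boil the tubes. Add glucose to 100 mM, incubate at 55 °C for four hours, and compare with a sugar-free tube. Rehearse once with your strain.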